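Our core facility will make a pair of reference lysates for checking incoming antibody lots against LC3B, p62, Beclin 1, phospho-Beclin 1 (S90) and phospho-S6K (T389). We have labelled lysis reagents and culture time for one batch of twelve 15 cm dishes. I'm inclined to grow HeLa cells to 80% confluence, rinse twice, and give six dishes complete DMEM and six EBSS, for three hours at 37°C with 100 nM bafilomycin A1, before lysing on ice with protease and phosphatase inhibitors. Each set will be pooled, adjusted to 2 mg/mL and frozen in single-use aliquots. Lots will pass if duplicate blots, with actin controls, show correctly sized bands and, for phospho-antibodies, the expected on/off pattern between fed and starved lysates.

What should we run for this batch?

As written, bafilomycin appears to go into both sets of dishes. That is the usual arrangement for measuring autophagic flux, where the drug is treated simply as a block on degradation. Here, though, the fed lysate must also serve as the positive standard for mTORC1 activity, and mTORC1 signals from the lysosome with help from the very proton pump that bafilomycin inhibits. Three hours at 100 nM could lower phospho-S6K in the fed cells and might push Beclin 1 towards its starved state. Rich medium may preserve much of the signal, so the size of the effect is uncertain, but a narrowed contrast would be frozen into every aliquot and could make good lots fail.

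The drug does little for the fed sample anyway, since untreated HeLa cells should supply detectable p62, Beclin 1 and LC3B. In the starved sample it is useful, because it preserves LC3B-II and p62 that would otherwise be degraded, while any further suppression of mTORC1 works in the desired direction. Treating the sets differently would confound a flux experiment, but these lysates only need to be reliably different.

Three hours in EBSS should be ample to switch off S6K phosphorylation, and two rinses should remove enough serum and amino acids. Phospho-Beclin 1 S90 will probably be the faintest signal and may show an increase rather than a clean switch, but starvation is an appropriate stimulus. Pooling, phosphatase inhibitors and single-use aliquots already address dish variation and storage losses.

Run six dishes in fresh complete DMEM with vehicle only and six in EBSS with 100 nM bafilomycin A1, both for three hours, then lyse and aliquot as planned. Passing lots should show correctly sized bands, with phospho-S6K strong in the fed lysate and nearly absent in the starved one, and phospho-Beclin 1 higher after starvation.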